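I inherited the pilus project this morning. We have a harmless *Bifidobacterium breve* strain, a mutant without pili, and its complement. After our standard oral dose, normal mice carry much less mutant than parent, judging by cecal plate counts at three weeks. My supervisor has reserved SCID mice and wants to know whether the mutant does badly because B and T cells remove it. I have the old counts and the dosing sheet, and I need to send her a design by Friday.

Final counts in a permissive host can look alike even when one strain is much worse at colonizing. Given enough starting cells, the weaker one may catch up, probably because both run out of room. If I simply copy the dosing sheet and get matching counts, I could blame immunity for what is really poor attachment.

So my first job is to find the right dose in the SCID mice themselves. I'll try both strains at our standard amount, a tenth of it and a hundredth of it. The evidence for this masking is slim and comes from another organism, so the pilot will also tell me whether it happens with ours.

I want a dose where the parent takes reliably, gives counts comfortably above detection, and pulls away from the mutant. Then I'll repeat that in fresh mice, around ten a group, with the complement included. All doses go in the report, and if the strains never part, I'll say what range I covered.

She will ask how much of the defect is immune. For that I need normal mice on the same doses. I'll subtract mean log10 mutant count from mean log10 parent count in each host and test the strain-by-host interaction dose by dose. Blank mutant plates give me only a minimum gap.

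I also need early gut samples from normal mice, around day three, since a deficit then would precede an adaptive response. I'll check antibodies later. Their absence could mean the mutant never settled in, provided the parent raises some.

If a gap survives in SCID mice, the pili do something apart from countering adaptive immunity, though they could do both. I'll believe the immune explanation if the strains stay level near the parent's minimum colonizing dose and the normal mice lose the mutant only as their responses develop.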